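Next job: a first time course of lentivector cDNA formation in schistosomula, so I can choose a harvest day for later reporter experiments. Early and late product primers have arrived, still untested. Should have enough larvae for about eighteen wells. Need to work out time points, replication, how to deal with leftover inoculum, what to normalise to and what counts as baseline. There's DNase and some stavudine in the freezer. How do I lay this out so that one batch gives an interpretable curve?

I'd harvest duplicate wells at 4, 24, 48, 96 and 168 hours after adding vector. Use six more for heat-inactivated vector duplicates at 24, 48 and 96 hours, and the last two for untransduced larvae. Aim for 1,000 or more larvae per well.

Don't use stavudine as the baseline. Reverse transcriptase inhibitors, even those needing no activation, can leave vector signal undiminished in intact schistosomula, making real synthesis look like carryover. Stavudine's own activity there is uncertain, so test it only with spare larvae, at 10 µM from the night before, replenished at medium changes, alongside mammalian cells.

Test the primers first on plasmid diluted in worm DNA, looking for 90 to 110% efficiency and clean worm-only reactions. Check that their sites survive any self-inactivating LTR deletion.

Both pairs will also detect leftover plasmid, so treat one pooled inoculum with DNase, around 50 U/ml with magnesium for an hour at 37°C. Then heat the control portion at 65°C for two hours. Expose to matched doses for four hours, then wash every well three times.

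Freeze washed pellets, purify the DNA together and express copies per single-copy worm gene. Time-matched heated-vector wells are your baseline and should be near background for both products. The four-hour sample shows carryover plus initial synthesis. If signal only falls from there and is similar with active and heated vector, suspect carryover.

Choose the earliest day when late product is near its maximum and clearly above baseline. Any expression will lag cDNA, so allow another two or three days for reporter harvests, and image wells before freezing if the reporter is fluorescent.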